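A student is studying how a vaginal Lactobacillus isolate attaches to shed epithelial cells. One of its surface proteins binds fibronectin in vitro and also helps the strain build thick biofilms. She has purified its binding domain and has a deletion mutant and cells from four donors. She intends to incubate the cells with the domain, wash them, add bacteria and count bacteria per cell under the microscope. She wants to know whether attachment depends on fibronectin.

A count of adherent bacteria includes those held by the host cell and those held by any protein you have put on it.

**1. Why might her count stay level even if fibronectin is essential?**

A protein that builds biofilm may bind copies of itself. Its purified domain could cover fibronectin and then catch bacteria through their own adhesin, replacing the sites it hides. Zinc promotes self-association in some adhesins, but leaving it out is no guarantee.

**2. How should she run the experiment?**

Above all, her main blocker should be a different adhesin's domain that binds the same region of fibronectin.

- She splits each donor's cells among that blocker, buffer, her own domain and a related nonbinding domain.
- She applies each protein at a starting concentration of 6 µM for 40 minutes at room temperature, then washes.
- She adds bacteria lacking redundant adhesins for one hour at 37 °C, using the deletion mutant to establish background.
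- She rinses and counts at least ten cells per condition on coded slides, recording the fraction of bacteria in clumps.
- She calculates 100 × treated mean / buffer mean for each donor.

**3. What can she conclude?**

If the alternative blocker inhibits and the nonbinding domain does not, a shared ligand is supported. That singles out fibronectin only if the blocker binds nothing else on the cells. A level count with new clumps after her own domain suggests bridging and leaves fibronectin in contention. A level count without clumps calls for an activity check and a titration.

The evidence for this effect is narrow, bridging is unproven, and domains that do not self-associate may block normally. She can test hers by immobilising it and seeing whether it captures the parent strain but not the mutant.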